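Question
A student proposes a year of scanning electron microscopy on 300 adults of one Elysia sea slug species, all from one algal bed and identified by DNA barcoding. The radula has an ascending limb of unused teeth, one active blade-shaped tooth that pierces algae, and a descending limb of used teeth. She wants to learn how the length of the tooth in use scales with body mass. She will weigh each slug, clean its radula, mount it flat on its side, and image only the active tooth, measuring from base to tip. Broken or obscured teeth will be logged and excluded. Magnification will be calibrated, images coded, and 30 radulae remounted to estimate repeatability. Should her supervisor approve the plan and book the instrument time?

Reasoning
The first thing to examine is whether the active tooth reflects the animal's present size. It was made earlier and waited in the ascending limb, so it lags behind growth. If, for illustration, eight teeth are queued and each is 2% longer than its predecessor, the newest is about 17% longer than the working one. That would matter for a question about tooth production. She is asking about the tooth in use, however, so the lag is part of the relationship she wants to describe.

Could the used teeth provide the same answer from far fewer slugs? They preserve a growth series, but nobody knows what the animal weighed when each was in service. Measuring them would add work without adding pairs of length and mass.

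The signal might instead be too small. If the adults span a fivefold mass range, geometric similarity predicts about a 70% difference in tooth length, and even a twofold range gives 26%. A tooth tilted by ten degrees appears only 1.5% shorter, and her remounts will reveal the actual mounting error. Assuming 10% scatter in length and a standard deviation of 0.3 in natural log mass, 300 animals give a standard error near 0.02 on the exponent. That comfortably separates one third from a plateau in adult tooth size.

Wet mass is noisy in a soft animal, which could flatten the slope. Yet a 5% weighing error against a 30% spread flattens it by only about 3%. Losing a fifth of the teeth to breakage or obstruction would widen the uncertainty by about 12%, and her log would expose any tendency to lose them from larger slugs. Diet can alter tooth form in sacoglossans, and cryptic species occur, both points I take from general knowledge of the group. Collecting from one bed and barcoding largely deal with these.

Finally, 330 mounts in a year is about seven per working week, which is manageable. I am confident that the design answers her question for this population. Her supervisor should approve it as written and book the time.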